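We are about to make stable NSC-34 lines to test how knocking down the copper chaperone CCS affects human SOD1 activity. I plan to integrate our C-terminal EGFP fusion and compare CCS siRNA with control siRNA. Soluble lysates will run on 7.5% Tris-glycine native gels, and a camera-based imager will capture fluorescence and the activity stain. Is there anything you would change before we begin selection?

Make the lines with SOD1-tdTomato. On your gels, the EGFP fusion migrates too near endogenous mouse SOD1 for accurate quantification, and neither stable expression nor your camera changes that. Both enzymes clear the stain, while only the fusion fluoresces. Because CCS also serves the mouse enzyme, you could attribute a loss of host activity to the human protein.

I suggest tdTomato because its bands have proved separately measurable in everyday use, rather than because of any formal accuracy comparison.

1. Give both siRNA treatments to the new lines and to parental cells lacking the fusion.
2. Load equal soluble protein on gels with pH 8.8 stacking and resolving layers of 4.5% and 7.5%, respectively.
3. Hold the tank at 4°C for 30 minutes at 60 V and then 2.5 hours at 125 V.
4. Photograph fluorescence, stain the same gel, and photograph the clearing.
5. Use the parental lanes to exclude mouse SOD1, then calculate fusion clearing over corresponding fluorescence.

Save EGFP for imaging and denaturing anti-GFP blots, and begin selection with tdTomato.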